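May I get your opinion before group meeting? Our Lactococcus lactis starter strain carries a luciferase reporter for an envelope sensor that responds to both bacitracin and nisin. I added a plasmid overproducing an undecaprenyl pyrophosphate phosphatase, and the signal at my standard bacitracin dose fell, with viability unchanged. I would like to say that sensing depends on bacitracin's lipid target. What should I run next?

Your single dose stands out, because it cannot separate lost sensitivity from general dimming. Phosphatase overproduction can halve output nonspecifically, even in fully viable cells. Delete the main phosphatase to accumulate the target, then titrate bacitracin and nisin, which binds lipid II, at subinhibitory doses in all three strains. Scale each curve to its own range and compare half-maximal doses. A shift for bacitracin alone supports your claim, whereas lower plateaus for both drugs suggest a general effect. Reports from different labs disagree, so check that complementation reverses any shift.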